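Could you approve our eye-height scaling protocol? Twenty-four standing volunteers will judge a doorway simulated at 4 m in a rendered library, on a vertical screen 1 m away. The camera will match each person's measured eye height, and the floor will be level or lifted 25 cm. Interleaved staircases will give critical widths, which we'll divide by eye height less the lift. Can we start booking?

Differences in stature would ordinarily come up first, but your individual camera settings cover them. However, getting a stimulus physically right doesn't establish how it is perceived. If an analysis equates the two, and their mismatch varies with condition, the mismatch turns up looking like an experimental effect.

You know where the volunteers' eyes are, but not where they will seem to be within the library. That level can be far from the vanishing point, and lifting the floor can lift it too, offsetting perhaps 6 to 12 cm of your 25. The reason isn't known. Your denominator would shrink too much, and the swollen ratio would suggest that scaling had broken down.

Book slightly longer sessions. After the staircases, present both scenes in random order, plus a blank screen, keeping the stance unchanged and the doorway at 90 cm. Ask for eight adjustments of a thin line to eye level in each, half starting at the top and half at the bottom. With your distances, subjective eye height is four times the screen distance from that condition's doorway base to the mean setting. Divide each person's critical width by their own value for that scene, and publish both ratios, because subjective scaling is still a hypothesis.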